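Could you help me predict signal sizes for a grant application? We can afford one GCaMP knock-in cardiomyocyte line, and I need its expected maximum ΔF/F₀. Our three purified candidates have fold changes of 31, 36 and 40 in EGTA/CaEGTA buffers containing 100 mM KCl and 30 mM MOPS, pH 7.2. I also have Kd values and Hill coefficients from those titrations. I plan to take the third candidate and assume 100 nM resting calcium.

Remeasure all three with magnesium before calculating anything. Your buffer has none, while cytosol contains roughly 0.5–1 mM free Mg²⁺. Magnesium binds calmodulin and can raise calcium-free fluorescence severalfold without changing saturated fluorescence. One mutation can greatly alter this effect, so your similar-looking candidates could be far apart in cells. A resting-calcium correction alone cannot reveal that.

1. Read each protein at the same concentration in calcium-free and calcium-saturated buffer, each with and without 1 mM free Mg²⁺. Calculate free ions allowing for chelation, and keep the pH cytosolic.

2. Rank the candidates by R = Fsaturated/Fcalcium-free with magnesium. Calculate M, the calcium-free signal with magnesium divided by that without. If only the baseline moves, the old R is divided by M, so an M of 4 would turn your 40 into 10. Check the order across 0.5–2 mM.

3. Refit Kd and the Hill coefficient n with magnesium present, since competition can weaken apparent calcium affinity. For beating cells, measure kinetics in that buffer too.

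4. Calculate resting activation as θ = cⁿ/(Kdⁿ + cⁿ), using c = 100 nM. Your prediction is maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Emphasize ratios between candidates in the application, because cellular responses can be half of R − 1 or less.

5. Compare saturated brightness separately, as the widest range may belong to a dim protein.

6. Before making the line, express the candidates transiently in cardiomyocytes and compare their responses to ionomycin and pacing. Flat peaks or non-exponential decays can signal saturation, which distorts the comparison.

The evidence for this effect covers few sensors and conditions, and its role in cells is inferred. That last check will show whether the advantage holds in your cells.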